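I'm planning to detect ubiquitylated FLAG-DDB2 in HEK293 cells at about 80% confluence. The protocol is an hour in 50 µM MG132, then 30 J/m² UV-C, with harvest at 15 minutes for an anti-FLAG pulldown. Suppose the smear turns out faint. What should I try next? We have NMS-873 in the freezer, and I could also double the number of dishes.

Look at the order of events: you shut down clearance, wait, and only then ask for a rapid wave of modification. When a modifier is recovered from its old targets for reuse, blocking their clearance can leave little available for new ones.

In your cells, ubiquitin would probably spend that hour accumulating on other proteins. A faint smear could therefore be caused by the step meant to strengthen it, and you might wrongly blame your construct.

NMS-873 is no escape. Inhibiting p97 beforehand can suppress the UV response just as MG132 can, outweighing any conjugates it preserves, so that DDB2 builds up on chromatin with less ubiquitin attached. Not every lab sees this, so test it in your line.

Try leaving both drugs out. Lyse under denaturing conditions 15 minutes after UV, digest with nuclease to recover chromatin-bound DDB2, and bracket that time to find your peak. Run pretreated dishes alongside, with unirradiated partners for each condition, and compare ubiquitin per unit of recovered DDB2. If you still want an inhibitor, try adding it at or just after irradiation. That option is reasoned but unproven, so use it only if it outperforms vehicle.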